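Staining for phosphorylated synuclein is meant to locate protein deposits in mouse brain, so that the cells containing them can be assessed. Yet fluorescently tagged synuclein reveals some deposits that lack the stain, often in dying cells. Nobody knows why, but requiring the stain undercounts death.

More generally, an entry criterion distorts a survey whenever the affected cells are the ones least likely to meet it. Consider a case from blood research.

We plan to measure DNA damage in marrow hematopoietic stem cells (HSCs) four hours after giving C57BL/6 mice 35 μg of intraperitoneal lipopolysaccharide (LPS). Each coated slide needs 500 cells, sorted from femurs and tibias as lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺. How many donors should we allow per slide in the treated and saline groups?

Here too, a stain decides which cells are examined for harm. CD201 corresponds to the phosphorylation stain, and responding HSCs to the overlooked brain cells, though no shared mechanism is implied. Treated donors would seem poor in HSCs, so we would order extra mice and still fill the slides with an unrepresentative remainder.

LPS markedly lowers CD201 by four hours, while the conventional lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ population keeps its size. Sort both groups with that gate, and report the CD201⁺ percentage as its own outcome. Divide 500 by the number of cells that one control donor delivers to a slide, round up, and budget equally for both groups. Because evidence for stable numbers is limited, confirm the yield in the first treated donors.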